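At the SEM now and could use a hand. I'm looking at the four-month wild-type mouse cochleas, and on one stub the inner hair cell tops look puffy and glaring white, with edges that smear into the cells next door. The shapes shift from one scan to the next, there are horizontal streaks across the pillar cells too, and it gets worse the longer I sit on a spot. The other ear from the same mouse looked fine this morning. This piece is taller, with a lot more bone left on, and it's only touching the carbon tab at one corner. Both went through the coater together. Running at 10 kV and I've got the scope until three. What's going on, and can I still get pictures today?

That's charging, and you should still get pictures today. The tall, bony piece is barely grounded and probably has little coating on its sides. Real swelling wouldn't shift between scans.

Take the stub out and run silver or carbon paint around the base and up the bone to the coated surface, staying clear of the organ of Corti. Use thick paint on a toothpick, because runny paint wicks into the tissue. Let it dry fully, about 30 minutes, while you image the good ear. If the coater is free, add another 5 nm or so, tilting and rotating to cover the sides. With no paint, bridge from bone to stub with copper or carbon tape.

Go back in at 2 to 5 kV with a smaller spot size, and average fast scans. Focus on a neighboring patch, then move over and capture immediately. If the outlines hold still over several scans, you've fixed it.

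If time is tight, try those settings first. For stubborn charging, use the backscatter detector or low vacuum mode if available, or store the stub in a desiccator for remounting later.

Don't measure or score the distorted images, and retake a few from the good ear at your final settings so they're comparable.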